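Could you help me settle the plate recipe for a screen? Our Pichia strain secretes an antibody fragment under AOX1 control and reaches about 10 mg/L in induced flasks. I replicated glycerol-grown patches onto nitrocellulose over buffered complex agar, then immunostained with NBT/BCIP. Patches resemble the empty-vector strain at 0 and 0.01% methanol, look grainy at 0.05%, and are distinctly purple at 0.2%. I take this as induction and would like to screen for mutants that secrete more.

Your reading is right, and you can choose the recipe from this series. These membranes become misleading with strains that secrete on the order of grams per liter. Such strains can stain fully without methanol, probably because even their uninduced output saturates the detection. Yours makes about a hundredth as much, and its uninduced patches match the empty vector. The rise in color can be read as an ordinary response to methanol.

Here is how I would proceed.

1. Pour buffered complex agar with 0.2% methanol, the lowest dose at which you saw distinct staining. The grainy signal at 0.05% would make individual colonies hard to score.
2. Grow the candidates on glycerol and replicate them onto nitrocellulose over that agar. Put the parent and the empty-vector strain on every membrane, keeping the patches similar in size.
3. Incubate for the same time as in your pilot. If you include methanol-free replicas, keep them in a separate container, away from methanol vapor.
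4. Wash all the cells off before blocking and adding antibodies, because yeast phosphatases also convert NBT/BCIP.
5. Develop every membrane for the same time. Watch from the moment the substrate goes on, and choose a stopping point at which the parent is visible but has room to get darker.
6. Confirm that the empty-vector patch is pale. If it has stained, check for residual phosphatase or nonspecific antibody binding before scoring that membrane.
7. Pick candidates that are darker than the parent from the master plate, restreak them and repeat the stain.
8. Grow the repeat positives and the parent in liquid at matched density, induce them, and compare serial dilutions of their supernatants by Western blot to estimate the improvement.

There is no need to add glucose plates or shorten the incubation, since your strain already gives the contrast that the screen requires.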